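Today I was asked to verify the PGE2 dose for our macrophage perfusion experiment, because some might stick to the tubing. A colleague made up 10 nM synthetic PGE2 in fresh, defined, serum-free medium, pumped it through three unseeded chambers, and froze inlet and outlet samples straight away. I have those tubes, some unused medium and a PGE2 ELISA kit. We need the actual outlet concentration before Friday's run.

Most people would reach for the ELISA and take the concentration off its curve, and here I agree.

I would hesitate if these were supernatants from activated macrophages. Those contain PGD2, thromboxane and other cyclooxygenase products, and antibody recognition of them is the suspected reason that kits can overstate PGE2. An absolute value would then call for liquid chromatography with tandem mass spectrometry, with PGE2-d4 added before extraction. But our chambers were unseeded, and the medium was fresh and serum-free. The only prostaglandin supplied was the one we want to measure, so my plan is the ordinary one.

1. I'll thaw the tubes on ice and prepare standards in the same medium, matching its proportion across standards and samples.
2. Since 1 ng/mL is 2.84 nM, the inlet should hold about 3.5 ng/mL. I'll choose two dilutions that bring this within the kit's range.
3. I'll run everything in duplicate according to the insert, including its binding controls, a medium blank and a known spike.
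4. I'll fit a four-parameter logistic curve and confirm that the blank, recovery and duplicate agreement are acceptable.
5. I'll multiply each interpolated value in ng/mL by its dilution factor, then by 2.84 to obtain nM.
6. For each chamber, I'll divide outlet by inlet to find the fraction delivered, then report the outlet mean and spread.

If there is a consistent loss, I'll raise the inlet concentration accordingly and measure again.

Should we later measure what stimulated cells secrete into this system, I'll revisit the choice of assay. Laboratories disagree about the overestimate, so I would test our kit against mass spectrometry on split samples. For Friday's question, the plate is enough.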